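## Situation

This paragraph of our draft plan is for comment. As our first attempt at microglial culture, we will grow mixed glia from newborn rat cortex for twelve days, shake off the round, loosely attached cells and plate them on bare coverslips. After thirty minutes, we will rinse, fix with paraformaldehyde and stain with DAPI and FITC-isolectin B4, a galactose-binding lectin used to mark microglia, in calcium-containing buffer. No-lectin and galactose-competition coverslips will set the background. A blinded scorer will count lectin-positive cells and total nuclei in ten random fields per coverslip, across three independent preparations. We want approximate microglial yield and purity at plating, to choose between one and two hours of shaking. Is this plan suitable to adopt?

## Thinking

The plan depends chiefly on isolectin B4 positivity being a fair stand-in for microglial identity in freshly plated cells. That would fail if many microglia stained poorly or if other harvested cells bound the lectin, and galactose competition would not expose either problem because it tests only sugar specificity.

Weak staining could arise if the relevant surface sugars appeared only after activation or prolonged attachment. However, there is experimental evidence, though limited for this culture system, that newborn rat microglia, particularly the round, amoeboid form, bind this lectin well. Shaking involves no protease that might strip the surface, paraformaldehyde generally preserves the sugars, and the calcium needed for binding is supplied.

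False positives could come from endothelial cells or meningeal macrophages, both of which can bind the lectin. Endothelial cells tend to remain in the attached layer and should be scarce among loose cells that stick to bare glass within thirty minutes. A few macrophages are possible, but the usual alternative, Iba1, would also label them, so adding it would resolve little. The contaminants most likely to increase with longer shaking are oligodendrocyte precursors and astrocytes. These should appear as lectin-negative nuclei, which is exactly what the comparison needs.

The early rinse could also remove cells and make the coverslip purer than the original suspension. Yet microglia attach rapidly to uncoated surfaces, and this selection is a normal part of their isolation. The attached population is the one that will be used, so its number and purity are the relevant outcomes. Fixing at this point also leaves no time for proliferation to distort the counts.

Finally, ten random fields, blinded scoring and three independent preparations might miss a small difference between one and two hours. They should reveal a difference large enough to matter, and a near tie would simply favor the shorter shake.

None of these objections is likely to change the choice, and confidence is high that the method will give the approximate figures required. The plan is suitable to adopt as written.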